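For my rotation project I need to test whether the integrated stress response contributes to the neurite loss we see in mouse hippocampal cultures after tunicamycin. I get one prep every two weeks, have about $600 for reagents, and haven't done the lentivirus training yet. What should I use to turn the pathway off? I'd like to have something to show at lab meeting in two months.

Use ISRIB. It's cheap, needs no virus, and acts on eIF2B, downstream of all four stress kinases. In neurons it may partly restore translation while leaving ATF4 and CHOP induced. This isn't true of every culture, so check yours.

1. Make a 2 to 5 mM stock of trans-ISRIB in DMSO, warming until clear, and freeze aliquots. Use 200 nM, added an hour before tunicamycin.
2. On the first prep, stain for nuclear ATF4 and puromycin incorporation in MAP2-positive cells at six hours. Include the PERK inhibitor GSK2606414 at around 300 nM for comparison. Try your usual tunicamycin dose and two lower ones, because strong stress overwhelms ISRIB. Keep the lowest that gives clear neurite loss.
3. On the next three preps, compare vehicle, ISRIB, tunicamycin and both drugs, with matched DMSO and triplicate wells. Each prep counts as one replicate.
4. Measure MAP2 or beta III tubulin neurite length blind, and count surviving neurons so that death doesn't masquerade as retraction.

Both inhibitors and puromycin should fit within $600 if you borrow antibodies. Fix spare coverslips from the pilot, since the last prep may not be ready by lab meeting.

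If ISRIB doesn't lower ATF4, a lack of rescue won't rule out the pathway, so keep GSK2606414 in the later preps, remembering that it also inhibits RIPK1. If ATF4 falls and translation recovers without rescue, look at IRE1 or impaired glycosylation itself. Worse neurite loss would be informative too, suggesting that the response is protective.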